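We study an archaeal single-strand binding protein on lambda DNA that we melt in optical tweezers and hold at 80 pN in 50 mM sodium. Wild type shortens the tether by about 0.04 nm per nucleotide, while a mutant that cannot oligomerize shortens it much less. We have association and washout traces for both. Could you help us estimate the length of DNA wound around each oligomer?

Hold off on that estimate, because oligomers might instead fasten the slack complementary strand to the loaded one. That would also explain your mutant.

1. Calculate what sharing the load would do. With typical parameters for your buffer, the extensible freely jointed chain gives about 0.60 nm/nt at 80 pN and 0.55 nm/nt at 40 pN. Complete coupling thus removes 0.05 nm/nt without winding anything, and partial coupling could supply your whole signal.

2. Test this directly on one strand. Anchor both beads to it, remove its partner with an exonuclease and confirm the expected bare force curve. Add each protein at 80 pN in your usual buffer.

3. Rule out poor binding. Take koff from washout and kon = (kobs − koff)/c from the observed binding rate at concentration c. Occupancy is c/(c + koff/kon). Your mutant helps if wild type binds irreversibly. Similar rates on the two substrates do not validate the amplitudes.

4. If the shortening mostly disappears despite high occupancy, attribute it to the second strand. Assess winding from single-strand measurements across several forces.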